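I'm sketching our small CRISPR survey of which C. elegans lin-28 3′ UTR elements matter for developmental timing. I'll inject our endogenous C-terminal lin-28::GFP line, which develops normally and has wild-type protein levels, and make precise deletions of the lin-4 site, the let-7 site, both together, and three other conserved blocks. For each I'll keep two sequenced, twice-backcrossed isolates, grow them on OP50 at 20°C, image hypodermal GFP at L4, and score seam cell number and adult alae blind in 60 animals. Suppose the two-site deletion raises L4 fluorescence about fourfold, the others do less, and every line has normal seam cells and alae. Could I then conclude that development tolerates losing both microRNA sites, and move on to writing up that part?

A fourfold rise in L4 fluorescence would show that the deletion weakens repression. Concluding that development tolerates this also requires that the animals could have shown a defect.

The scoring seems adequate. Persistent LIN-28 activity is expected to repeat the L2 seam divisions and delay alae formation, so the readouts are appropriate, and no defects among 60 animals puts penetrance below about 5% for each isolate. Two sequenced, backcrossed isolates make a chance suppressor unlikely. Food and temperature can modify heterochronic phenotypes, particularly through starvation or dauer passage, but continuous growth on OP50 at 20°C is a fair standard condition.

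The GFP is harder to dismiss. Besides reporting abundance, it is a bulky addition to every LIN-28 molecule, at the end nearest the RNA-binding zinc knuckles, and it could reduce activity. Normal development of the parent shows that the fusion supplies enough activity early, when LIN-28 is abundant. Wild-type protein levels establish quantity only. Since lin-28 loss is recessive, a partly active protein could pass both checks.

The deletion asks something different, namely whether the protein left at later stages exceeds the threshold for delaying development. Four times a normally very low level of a weakened fusion might stay below that threshold while the same excess of native protein crosses it. The other deletions cannot resolve this, because all share the tag and none shows that this fusion can produce a timing defect. Backcrossing will not separate the tag from an adjacent UTR edit either. Real tolerance remains plausible, since other controls also limit LIN-28 and its targets, but it would give the same results as masking by the tag.

The general conclusion should therefore wait. Masking is only a risk, but it is clear that this design cannot exclude it. The two-site deletion should also be made in untagged N2, ideally during the same round of injections, and two isolates scored blind for seam cells and alae alongside N2. If those are normal, tolerance under these conditions can be written up with good confidence.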